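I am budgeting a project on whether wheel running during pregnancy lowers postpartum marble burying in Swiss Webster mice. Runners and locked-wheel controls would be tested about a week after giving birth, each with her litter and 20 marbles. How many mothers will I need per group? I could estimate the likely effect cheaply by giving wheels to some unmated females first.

Settle the test conditions before calculating a sample size. C57BL/6J mothers bury only about one marble when their pups are present, even in a new cage. Should Swiss Websters behave likewise at one week, adding animals would be a poor remedy, as exercise would have almost nothing to lower.

Pilot five to eight untreated mothers with pups and about as many without. For the latter, keep the litter warm in another room and give the dam 30 minutes on 5 cm of sawdust. Add the marbles, then count those at least two-thirds covered after 20 minutes.

Skip the unmated females. Responses need not transfer between reproductive states: repeated low-dose citalopram cuts burying in separated C57BL/6J dams but has no detectable effect in nulliparous females.

For 80% power at a two-sided 5% level, budget roughly 16 × (s/d)² dams per group, where s is the standard deviation under your chosen conditions and d is the smallest worthwhile reduction.

If mothers with pups bury zero to two and the others clearly more, use the separated dams' standard deviation, separate runners and controls equally, and report burying during pup separation.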